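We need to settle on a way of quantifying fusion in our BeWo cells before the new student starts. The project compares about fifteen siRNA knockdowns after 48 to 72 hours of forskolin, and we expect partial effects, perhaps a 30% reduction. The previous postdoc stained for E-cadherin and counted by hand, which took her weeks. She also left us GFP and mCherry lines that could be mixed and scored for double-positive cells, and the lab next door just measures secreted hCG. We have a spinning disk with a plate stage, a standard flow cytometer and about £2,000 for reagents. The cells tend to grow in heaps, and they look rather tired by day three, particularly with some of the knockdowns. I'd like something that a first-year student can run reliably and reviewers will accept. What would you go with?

I'd automate the E-cadherin assay on the spinning disk, with hCG as supporting evidence. Reviewers know it, and you can see whether cells are fused or dying.

1. Reverse transfect in 96-well imaging plates, trying 5,000 to 15,000 well-dispersed cells per well to minimise heaps.
2. Next day, add 20 to 50 µM forskolin or DMSO. Refresh after 24 hours and fix at 48, before the cells deteriorate.
3. Include non-targeting siRNA and a syncytin-2 or GCM1 knockdown on every plate.
4. Stain for E-cadherin and DNA, then take short stacks at about nine preset positions at 20x. Avoid projecting heaps, since stacked nuclei mimic fusion.
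5. Use Cellpose and CellProfiler to score the percentage of nuclei in cells containing three or more. Report total nuclei too, to flag toxicity.

Pilot the controls first, comparing about twenty fields with blinded hand counts and including a reduced siRNA dose to check that you can resolve 30%. Then run four wells per condition in three or four independent experiments. Freeze the supernatants, and spend the budget on antibody, hCG ELISAs and second siRNAs for hits.

If boundaries won't segment reliably, image the mixed GFP and mCherry lines instead, accepting that same-colour fusions are missed. I'd avoid flow, because clumps score as double positives and large syncytia are lost. On its own, hCG reports differentiation, which can change independently of fusion.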